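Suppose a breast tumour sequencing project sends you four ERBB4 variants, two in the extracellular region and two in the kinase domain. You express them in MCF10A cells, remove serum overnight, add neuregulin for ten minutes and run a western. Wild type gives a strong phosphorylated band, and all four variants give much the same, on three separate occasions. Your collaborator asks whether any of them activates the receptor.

Most of you would quantify the bands, find no difference and answer no. But a variant that strongly transforms cells can look perfectly ordinary after that treatment. Your strong band shows that the ligand worked, and your repeats show that you are consistent. All you can tell your collaborator is "undetermined".

Instead, measure phosphorylation under the conditions in which you would test growth. Seed early-passage cells sparsely. Next day, wash them into medium without EGF, leaving in the 10% serum and other supplements. Keep them there for eight days, with and without 50 ng/mL neuregulin-1β, feeding them all alike. Now blot, divide phospho-ERBB4 by total ERBB4, and divide again by the wild-type ratio from the same medium. A value reproducibly above one means activating, especially if growth rises too.

Eight days is a thinly tested choice, so check it by including the known activator S303F every time. If that looks like wild type, you cannot interpret your negatives. Even when it works, retest negatives in another model, such as Ba/F3 cells deprived of IL3.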